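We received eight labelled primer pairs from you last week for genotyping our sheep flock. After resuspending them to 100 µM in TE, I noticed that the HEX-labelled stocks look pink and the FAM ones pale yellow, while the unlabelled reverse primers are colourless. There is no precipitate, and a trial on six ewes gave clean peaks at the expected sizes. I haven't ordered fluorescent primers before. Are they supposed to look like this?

Yes, that is exactly how they should look. The colour comes from the dyes themselves: at 100 µM, HEX is pink and FAM is pale yellow to yellow-green, while unlabelled primers are colourless. With clean peaks at the expected sizes in your six ewes, you can go ahead with the rest of the flock.

The shade can vary between tubes, and working dilutions will look much paler or almost colourless, so colour isn't a reliable guide to concentration or performance.

Since these are your first fluorescent primers, the main new habit is to protect them from light, which gradually bleaches the dyes. Normal bench lighting during setup is fine, but store the primers and their PCR products in a closed box or under foil. Keep the stocks at −20 °C in a few aliquots, and make small 10 µM working dilutions to limit freezing and thawing. TE was a good choice because the dyes keep well at around pH 8, and low-EDTA TE or 10 mM Tris at that pH suits the working dilutions.

As you scale up, include one or two of those trial ewes on every plate, along with a no-template control, so that you can keep allele calls consistent between runs.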